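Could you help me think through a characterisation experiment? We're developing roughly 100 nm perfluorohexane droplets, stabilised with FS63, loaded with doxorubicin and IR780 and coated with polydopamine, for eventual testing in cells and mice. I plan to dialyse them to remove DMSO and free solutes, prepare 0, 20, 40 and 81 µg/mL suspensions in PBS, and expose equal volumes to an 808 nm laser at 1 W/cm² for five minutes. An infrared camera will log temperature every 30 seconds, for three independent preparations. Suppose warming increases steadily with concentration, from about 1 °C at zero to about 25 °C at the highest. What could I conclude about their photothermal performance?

The obvious reading is that the droplets convert 808 nm light into heat in a concentration-dependent way. The PBS blank accounts for heating of the liquid and container, so about 24 °C of the rise at 81 µg/mL is attributable to the formulation. That is chemically sensible, since both IR780 and polydopamine absorb at this wavelength, and dialysis makes free dye an unlikely explanation.

Could the result be peculiar to PBS, when the droplets are destined for culture medium and tissue? For that to matter, the liquid would have to absorb much of the beam, take up heat very differently, or greatly change the droplets' absorbance. Water and phosphate salts absorb little at 808 nm, as your 1 °C blank would confirm, and phenol red and serum proteins add very little there. Culture medium also has nearly the same heat capacity as PBS. Protein binding can shift the spectrum of IR780 somewhat, but the dye is loaded within coated droplets, and polydopamine absorbs so broadly that small shifts hardly affect it. Changing the liquid might move the final temperature modestly, but it is very unlikely to erase a 24 °C difference or the trend with concentration. PBS is a suitable medium for this measurement.

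The straightforward reading therefore holds. If the three preparations agree, you can conclude that the formulation gives reproducible, concentration-dependent photothermal heating, reaching about 25 °C above the starting temperature in five minutes at 81 µg/mL and 1 W/cm². Report the heating curves as means with standard deviations, together with the sample volume, spot size and starting temperature. Only about 5–8 °C is needed to take a sample from 37 °C into the hyperthermia range, so this is ample heating to justify moving on to your cell experiments.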